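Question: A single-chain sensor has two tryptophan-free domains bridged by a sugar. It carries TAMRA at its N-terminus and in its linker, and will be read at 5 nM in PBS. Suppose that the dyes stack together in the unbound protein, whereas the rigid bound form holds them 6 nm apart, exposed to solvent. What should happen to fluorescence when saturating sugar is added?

Model answer: A second label adds a source of quenching, which improves a sensor only if binding relieves it. In rapamycin sensors a linker dye reduces the response, possibly because the dyes quench each other in both states. That is why such designs normally start with one N-terminal dye followed by the tryptophan-rich domain.

For that difficulty to arise, the dyes must still be able to meet after binding. Here the bound form separates them far beyond contact. Stacked rhodamines fluoresce weakly and recover when parted, so fluorescence should rise, although the geometry alone doesn't give the size. Keep both dyes and titrate normally.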